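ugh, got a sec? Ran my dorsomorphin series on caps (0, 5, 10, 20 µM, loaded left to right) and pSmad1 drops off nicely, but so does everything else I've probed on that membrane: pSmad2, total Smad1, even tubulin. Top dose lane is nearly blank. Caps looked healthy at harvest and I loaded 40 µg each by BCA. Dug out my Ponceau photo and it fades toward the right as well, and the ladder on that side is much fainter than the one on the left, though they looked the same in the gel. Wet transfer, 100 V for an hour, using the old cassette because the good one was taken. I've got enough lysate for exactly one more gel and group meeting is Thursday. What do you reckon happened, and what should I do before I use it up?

My bet is uneven transfer from the old cassette. Your ladders matched in the gel but not on the membrane, which neither dorsomorphin nor a loading error could cause. Flattened sponges or a warped frame probably gave poor contact on the right. Trapped air or low buffer is less likely, and tends to leave sharper edges. Your lysates are probably fine, but the pSmad1 drop is uninterpretable for now because it follows the transfer gradient.

1. If you still have the gel, stain it with Coomassie. More protein left on the right would confirm poor transfer, though an empty gel wouldn't exclude it.
2. Book the good cassette and do a dummy run with ladder at both ends and any spare lysate loaded equally across. Use springy sponges, fresh cold buffer covering the whole gel and an ice pack, and roll out the sandwich. Keep 100 V for an hour.
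3. If that Ponceau is even, go ahead. If it still fades, check the electrode wires and borrow another tank.
4. Load the real samples out of order, such as 10, 0, 20, 5 µM, in the central lanes, so position can't mimic dose. If your control signal was strong, load two differently ordered sets at 20 µg per lane.
5. Check the Ponceau before blocking. Probe pSmad1 first, in 5% BSA in TBST, then strip for total Smad1 and normalize to that. A second set lets you probe pSmad2 without stripping, which helps because the Smads and tubulin run so close together.

A real effect will show pSmad1 falling while total Smad1 and Ponceau stay level. If pSmad2 also falls on an even blot, suspect off-target inhibition at the higher doses.

Run the real gel by Tuesday to allow an overnight primary. If you can't get an even test transfer by then, keep the lysate at −80 °C and show the Ponceau and your plan on Thursday.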